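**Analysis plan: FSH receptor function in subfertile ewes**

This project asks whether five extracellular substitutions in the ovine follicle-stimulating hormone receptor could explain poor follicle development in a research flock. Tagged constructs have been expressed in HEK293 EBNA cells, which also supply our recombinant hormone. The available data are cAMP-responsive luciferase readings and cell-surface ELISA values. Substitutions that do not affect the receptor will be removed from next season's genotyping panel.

A quick reading of these data could discard the very substitution that impairs fertility. A production line may compensate for a receptor defect, possibly during folding, leaving both luciferase and ELISA values looking ordinary.

Every apparently unaffected substitution will therefore be assayed again in granulosa cells and in an unrelated non-production epithelial line. Plasmids, timing and both readouts will be held constant, with serum starvation, hormone-free wells and DNA below saturation.

After adjustment for transfection, each host's results will be scaled as (substitution − empty vector)/(wild type − empty vector). Benign and inactivating controls will fix the boundaries for that host. Where available, a mildly misfolding receptor must also score as impaired, since binding mutants cannot identify an overly permissive host.

Removal from the panel requires a pass in both new hosts. Double failures will be classed as damaging. Discordant substitutions will stay on the panel while we compare glycan processing and surface-to-total ratios.

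The effect is poorly documented and its mechanism unconfirmed, so we will rerun HEK293 EBNA concurrently to separate host differences from assay differences.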